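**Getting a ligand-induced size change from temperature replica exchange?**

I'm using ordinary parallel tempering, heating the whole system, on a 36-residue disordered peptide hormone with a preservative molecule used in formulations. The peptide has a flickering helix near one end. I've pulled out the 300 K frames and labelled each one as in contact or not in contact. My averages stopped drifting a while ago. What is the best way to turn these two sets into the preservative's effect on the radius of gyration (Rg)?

**Accepted answer**

You need a third set, from parallel tempering of the peptide without preservative. Keep the force field, box and temperatures, and run about as long.

Your no-contact frames are whatever remains after binding has taken its share, and finite sampling can leave that remainder unrepresentative. In solute-tempering runs it can be about 1 Å too expanded despite stable averages, enough to mimic compaction. Heating the whole box doesn't remove that risk, although the size and direction could differ for you.

At 300 K, define contact as any heavy-atom pair within about 6 Å, then take mean Rg in contact minus mean Rg from the peptide-only run. Add the blocking errors in quadrature. Test your no-contact set against the peptide-only run too. If they disagree by about as much as your two current sets do, your current gap doesn't demonstrate compaction.

Given that flickering helix, also histogram Rg jointly with a count of helical six-residue windows. Compare the compact helical fraction in the contact and peptide-only sets over several cutoffs. It can rise even when mean Rg stays put.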